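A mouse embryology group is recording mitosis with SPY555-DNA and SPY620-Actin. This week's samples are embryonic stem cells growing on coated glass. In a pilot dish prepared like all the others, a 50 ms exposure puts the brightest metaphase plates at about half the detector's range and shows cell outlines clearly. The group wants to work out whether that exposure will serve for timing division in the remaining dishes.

Start with how a pixel gets its value. Below saturation, and at fixed laser power, the reading is approximately I = B + kDt, where B is background, D is bound dye, t is exposure time, and k describes the instrument and fluorophore. An exposure therefore transfers between samples when k and D stay similar.

In mouse zygotes, preparation can change D. Dissolving the zona pellucida with acid Tyrode's before staining is reported, qualitatively, to raise labeling markedly. That is a reason to strip dim zygotes and then choose t again.

These samples, however, are cultured stem cells, which have no zona. There is no coat to dissolve and no reason for an acid treatment. The pilot also shares the other dishes' staining and microscope, so both D and k should carry over.

It follows that the same t should again place metaphase plates near half scale, leaving roughly twofold headroom. Use 50 ms, inspect the first frames for clipping, and time the divisions as planned, with an unstained dish as the routine check for toxicity.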